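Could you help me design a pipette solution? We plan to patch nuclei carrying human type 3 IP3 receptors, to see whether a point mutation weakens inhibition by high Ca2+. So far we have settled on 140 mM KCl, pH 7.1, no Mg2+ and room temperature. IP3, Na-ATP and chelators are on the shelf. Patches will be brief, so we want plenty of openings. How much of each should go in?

Wanting plenty of openings invites you to add every stimulant in excess, including those you aren't studying. But a protein with several regulators responds to each in a way that depends on the others. Drive one to its limit, and a damaged protein may behave just like an intact one.

Here the regulator to watch is free ATP, which tunes Ca2+ sensitivity. Without Mg2+, most of what you add stays free, so several millimolar is far more than the receptor meets in a cell. You could get matching curves and discard a residue that matters.

In the type 1 receptor, 5 mM Mg-free ATP can completely hide a mutant's weakened inhibition, and changing IP3 doesn't uncover it. The defect shows at 100 µM ATP, near the EC50 of about 150 µM, with little loss of peak activity. For type 3 this is only a suspicion, and its ATP affinity differs.

So measure your receptor's ATP EC50 first, and compare genotypes near it with 1 µM IP3. Start at 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, then concentrate recordings wherever wild-type activity falls. Run 5 mM ATP as a second condition, using a suitable chelator and measuring free Ca2+ separately for each ATP level.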